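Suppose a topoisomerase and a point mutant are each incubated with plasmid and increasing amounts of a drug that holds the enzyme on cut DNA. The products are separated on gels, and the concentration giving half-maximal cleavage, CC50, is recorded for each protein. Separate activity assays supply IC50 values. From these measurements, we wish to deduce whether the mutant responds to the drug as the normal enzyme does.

Cut plasmid comes from background cleavage plus drug-trapped complexes, which saturate with concentration c:

cleavage = baseline + A × c^h/(CC50^h + c^h).

Here h is the Hill slope and A is net maximal cleavage. Setting c = CC50 gives baseline + A/2, however tiny A is. Thus CC50 can fall while drug-induced breakage collapses. IC50 can also stay normal, since blocking catalysis need not trap many complexes. So fit cleavage as a percentage of input DNA, using matched, comparably active enzymes and separate baselines, and calculate A(mutant)/A(wild type). Sensitivity requires both preserved A and preserved potency. A collapsed A supports resistance.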